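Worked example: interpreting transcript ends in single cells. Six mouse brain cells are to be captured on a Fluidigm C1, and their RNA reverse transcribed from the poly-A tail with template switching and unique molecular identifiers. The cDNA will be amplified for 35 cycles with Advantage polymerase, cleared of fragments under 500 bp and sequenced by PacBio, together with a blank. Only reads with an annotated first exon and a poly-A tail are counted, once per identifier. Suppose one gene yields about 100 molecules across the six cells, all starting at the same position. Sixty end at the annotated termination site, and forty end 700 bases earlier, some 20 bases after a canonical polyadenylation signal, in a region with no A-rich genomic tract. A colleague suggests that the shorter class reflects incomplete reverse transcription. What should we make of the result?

I start with the direction in which the enzyme travels. Reverse transcription begins at the poly-A tail and runs towards the 5′ end, so stopping early gives a cDNA with a normal 3′ end and a missing start. These forty molecules have the same start as the others and differ at the 3′ end, which is the opposite pattern.

Could the oligo-dT have primed inside the longer transcript? That would mimic an early end, complete with an apparent tail. To explain forty molecules in a hundred, though, it would need an efficient A-rich priming site, and there is none. Random breakage would leave scattered, untailed ends. A cluster about 20 bases after a canonical signal is just where I would expect real cleavage and polyadenylation.

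Next I ask whether the two classes are recovered equally. The shorter one may be copied, amplified and loaded more readily, although the 500 bp cut could work against it if it were very small. Counting identifiers once removes most of the amplification advantage from 35 cycles, but cannot restore molecules that were never fully copied or sequenced. A twofold advantage for the short form would make its true share 25% instead of 40%. Such bias could shift the proportion, but could not create the end site.

I would read this as alternative polyadenylation, with one start site and two real 3′ ends 700 bases apart. The upstream site accounts for about 40% of recovered molecules, an approximate guide to its cellular share. Incomplete reverse transcription does not explain it.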